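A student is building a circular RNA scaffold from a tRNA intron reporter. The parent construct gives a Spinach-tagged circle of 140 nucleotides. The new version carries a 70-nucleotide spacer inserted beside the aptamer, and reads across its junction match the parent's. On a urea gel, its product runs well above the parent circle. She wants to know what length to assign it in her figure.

A circle contains everything between the two cuts, so its length equals the parent length, plus inserted bases, plus any net gain at the boundaries. Mobility depends on both that length and residual folding. Folding can therefore mimic added length when a mutant carries only substitutions. Here, however, bases were inserted, and the matching junction makes the boundary term zero. The length is 140 + 70 + 0 = 210 nucleotides. She can read the slower band as the larger circle, as usual, and label it with that value.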